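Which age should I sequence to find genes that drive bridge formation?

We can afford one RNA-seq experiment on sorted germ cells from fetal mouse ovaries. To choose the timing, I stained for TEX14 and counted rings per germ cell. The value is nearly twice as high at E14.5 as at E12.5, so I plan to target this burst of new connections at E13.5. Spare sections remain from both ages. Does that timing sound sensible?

Check that the burst exists before paying for sequencing. Existing bridges acquire TEX14 gradually, with roughly half labeled at E12.5 and most by E14.5, so maturation alone could explain your rise.

Stain the spare sections for RacGAP, TEX14 and a germ-cell marker. Count all RacGAP rings linking germ cells without looking at TEX14, and divide by germ-cell number. Afterward, score the share carrying any TEX14, which also tests those lightly documented proportions in your tissue. If only that share climbs, your data point to a maturation window and give no evidence of a burst.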